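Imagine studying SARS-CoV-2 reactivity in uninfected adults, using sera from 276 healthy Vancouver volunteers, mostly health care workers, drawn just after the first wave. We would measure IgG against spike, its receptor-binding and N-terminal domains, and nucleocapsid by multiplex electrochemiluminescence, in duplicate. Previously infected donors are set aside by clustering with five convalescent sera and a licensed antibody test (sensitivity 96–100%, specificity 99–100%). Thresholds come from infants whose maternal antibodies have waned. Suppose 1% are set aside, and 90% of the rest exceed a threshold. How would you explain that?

My first thought is that health care workers sampled after a wave might have had unnoticed infections. But I would need about 245 missed cases alongside only three detected. At the stated sensitivity, I expect fewer than one miss. Even if mild infections and waning halved that sensitivity, I would add only about three. Hidden infection cannot plausibly explain 90%.

Next I consider what the threshold means. Infants whose maternal antibodies have waned have met few coronaviruses, but they also have less total IgG and less experience of antigens generally. Adults could exceed their baseline partly through weak background binding, especially with four antigens to choose from. That could affect the percentage appreciably, although it would still reflect antibodies that predate the pandemic.

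I would explain the result as widespread, low-level preexisting reactivity, most plausibly from repeated seasonal coronavirus infections generating antibodies to conserved parts of spike and nucleocapsid, with some contribution from general adult IgG binding. The 90% describes reactivity above an infant baseline and does not establish protection. I would expect prepandemic adult sera to look much the same, and competition with soluble seasonal coronavirus antigens would show how much is specific cross-reactivity.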